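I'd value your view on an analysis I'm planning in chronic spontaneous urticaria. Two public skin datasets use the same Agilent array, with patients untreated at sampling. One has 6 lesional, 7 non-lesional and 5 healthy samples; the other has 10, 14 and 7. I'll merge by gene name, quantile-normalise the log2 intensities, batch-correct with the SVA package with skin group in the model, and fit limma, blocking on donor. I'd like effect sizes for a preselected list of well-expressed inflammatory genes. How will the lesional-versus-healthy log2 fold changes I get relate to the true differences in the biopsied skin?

My first thought is whether differences between the two studies could survive correction and pass for disease effects. That would need skin group to track study, so let me check the proportions. Lesional samples make up 6 of 18 and 10 of 31, about a third each, and healthy samples make up 28% and 23%. That is close to balanced. Study one supplies 38% of the lesional samples and 42% of the healthy ones, so even an uncorrected offset of one log2 unit would shift your contrast by only about 0.04. Correction will shrink that further, and keeping group in the model protects the biological difference.

Donor blocking handles the paired biopsies, well-expressed genes sit clear of background, and preselecting them avoids the inflation that comes from picking top hits. With 16 lesional and 12 healthy samples, a gene with a standard deviation of 0.7 would have a 95% interval of roughly ±0.55.

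So your log2 fold changes should track the true differences well in direction and approximate size, within sampling error and the modest compression usual for arrays.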